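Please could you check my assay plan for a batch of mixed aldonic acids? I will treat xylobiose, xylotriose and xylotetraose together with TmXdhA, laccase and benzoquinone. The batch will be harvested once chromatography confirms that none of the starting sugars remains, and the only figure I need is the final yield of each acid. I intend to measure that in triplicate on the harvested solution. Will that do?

Yes, an endpoint assay is enough. TmXdhA's extra preference for longer chains in mixtures matters when you stop partway or need the order of consumption. You will harvest after confirmed complete conversion, and the order of oxidation does not change the final products.

Quantify each acid by calibrated chromatography and multiply its molar concentration by the harvest volume. Divide by the starting moles of the corresponding sugar, then multiply by 100 for percentage yield. Go ahead with your triplicate measurements and report their mean and spread.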